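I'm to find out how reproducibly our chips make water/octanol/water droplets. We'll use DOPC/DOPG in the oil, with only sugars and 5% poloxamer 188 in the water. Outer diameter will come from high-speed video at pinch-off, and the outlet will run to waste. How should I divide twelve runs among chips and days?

This is a heavy dose of stabiliser, borrowed from a mixture with another ingredient in it. When a thin film emerges from retreating oil, abundant surfactant can break it, possibly by making the tension uneven. Without glycerol, 5% poloxamer can do that to vesicles, though some labs routinely get intact ones. Anyone collecting them should check dye retention in a small batch, and try 0.1% w/v outside if they burst.

But that damage comes as the octanol separates, and my measurement is over at pinch-off, while oil still surrounds each core. Every droplet could burst downstream without changing a diameter I record.

I'll keep the 5% and run four chips on each of three days, at fixed flows and in shuffled order. Each run will contribute one mean diameter, and I'll report variation between chips and between days separately.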